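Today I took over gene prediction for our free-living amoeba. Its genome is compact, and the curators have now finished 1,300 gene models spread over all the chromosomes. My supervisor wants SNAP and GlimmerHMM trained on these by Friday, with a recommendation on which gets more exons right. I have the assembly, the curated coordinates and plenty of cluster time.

The obvious move is to export everything once with the customary 1,000-base flanks and feed both programs the same file. That looks fair, but it could decide the winner. Relative to 250 bases, long flanks can take as much as ten points off SNAP's exon scores, enough to undo a severalfold increase in training genes. GlimmerHMM tends to be indifferent or benefit a little. This isn't established across genomes, so I'll check ours.

I'll lock away one chromosome's genes, hold out another 200 for tuning, and export the rest at 250, 500 and 1,000 bases per side. Gene lists must match, and exon coordinates must follow the new offsets. That gives me six models to run over the chromosomes bearing tuning genes.

Within curated start-to-stop spans only, I'll count exons with both edges right, as fractions of reference exons and of predicted exons. Those scores choose a flank for each program. If resampled training sets agree, the two finalists get one run on the locked chromosome, and that supplies Friday's recommendation.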